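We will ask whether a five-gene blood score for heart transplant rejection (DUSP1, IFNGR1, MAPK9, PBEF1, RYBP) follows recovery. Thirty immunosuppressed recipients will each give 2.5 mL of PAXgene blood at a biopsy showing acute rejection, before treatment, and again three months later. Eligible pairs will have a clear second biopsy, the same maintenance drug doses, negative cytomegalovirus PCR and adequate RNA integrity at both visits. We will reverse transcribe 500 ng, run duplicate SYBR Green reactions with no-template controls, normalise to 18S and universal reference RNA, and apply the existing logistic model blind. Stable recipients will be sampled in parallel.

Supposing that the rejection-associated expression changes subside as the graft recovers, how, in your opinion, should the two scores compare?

Your comparison depends first on whether the assay suits the material. SYBR Green qPCR with a fixed model relies on intact RNA, specific amplification and a consistent mixture of source cells. PAXgene stabilises whole blood at collection, and you check integrity at both visits. Its abundant globin RNA is much less troublesome for targeted qPCR than for broad profiling. It also retains neutrophils, which express several of these genes, so coefficients derived from isolated mononuclear cells might need recalibration. Nothing here suggests such a mismatch, and both visits use the same material. Provided your reverse transcription uses random primers to capture 18S, I see no likely technical reason for the paired change to disappear.

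Cytomegalovirus could activate innate immunity and keep a score high despite a recovered graft. To erase the overall change, though, it would have to affect a substantial share of your second samples. Requiring negative PCR at both visits makes that very unlikely, and infection below detection is a poor candidate for a shift as large as rejection.

Drugs are the other plausible influence, particularly because DUSP1 responds to glucocorticoids. However, your first sample precedes rejection treatment, the direct transcriptional effects of a steroid pulse should be long gone at three months, and maintenance doses match. Lymphocyte-depleting treatment could leave a longer effect in anyone who receives it, so note those patients. Your parallel stable recipients will show any general drift with time.

On your supposition, I expect the score to be higher at rejection and lower three months later in most pairs, moving towards or into the stable recipients' range, while their scores change little. Individual genes may move in opposite directions, but the model's signed coefficients should combine those changes into a lower predicted probability of rejection. Not every patient need cross the diagnostic threshold for the score to be following recovery.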